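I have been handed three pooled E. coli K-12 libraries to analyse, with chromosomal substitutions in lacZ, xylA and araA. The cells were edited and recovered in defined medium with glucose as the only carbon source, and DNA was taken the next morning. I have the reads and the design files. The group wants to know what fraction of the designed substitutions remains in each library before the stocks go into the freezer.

Does the next-morning sample worry me? It would if the cells needed these enzymes and I were treating presence as evidence of function. Broken variants of essential genes take time to disappear, longer for some genes than others. In that case I would ask for around 15 more generations and look for a shared plateau in dropout.

But these enzymes serve to use lactose, xylose and arabinose, and the cells grew on glucose. Even a complete loss of activity permits growth. There is no backlog of doomed variants waiting to clear, and extra passages would mostly create opportunities to lose rare clones. The existing sample represents what we are about to freeze.

I will therefore do the ordinary count. I will keep reads matching a complete designed edit, compare libraries at similar depth per variant, apply one detection threshold and divide detected substitutions by designed substitutions. I will head the column "library coverage", since it says nothing about enzyme activity, and tell the group to freeze the stocks.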